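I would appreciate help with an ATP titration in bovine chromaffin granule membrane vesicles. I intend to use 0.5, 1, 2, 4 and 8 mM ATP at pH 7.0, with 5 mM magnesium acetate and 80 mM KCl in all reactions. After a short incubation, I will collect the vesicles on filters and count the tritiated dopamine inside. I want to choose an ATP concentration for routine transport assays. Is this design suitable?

Your design is suitable, including the 80 mM KCl.

I would change it if ATP were the cargo being counted. For ATP uptake in these vesicles at your magnesium level, the chloride optimum moves from roughly 5 to 20 mM as ATP goes from 1 to 8 mM, and very little uptake survives above about 50 mM. But your label is on dopamine, and ATP serves to fuel the proton pump. Dopamine uptake and the acidification that supports it are at or near their maximum in 50 to 100 mM KCl.

Run the titration in the ordinary way:

1. Make one pH 7.0 medium containing 80 mM KCl and 5 mM magnesium acetate. Neutralize the ATP stock so that larger additions do not alter the pH.
2. Add 0.5 mM creatine phosphate and 10 units of creatine kinase to each 0.5 ml reaction, to limit depletion at the low end of the series.
3. Prepare triplicates at all five ATP concentrations, using equal vesicle protein. Alongside them, prepare matching tubes with 1 µM concanamycin B to measure label retained without V-ATPase activity.
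4. Run a brief time course at the lowest and highest ATP, and choose an incubation time within the linear phase of both.
5. Give every tube the same concentration and specific activity of freshly diluted dopamine. Incubate at one temperature, filter, wash promptly with cold medium and count.
6. Subtract the corresponding blanks, convert to dopamine taken up per minute per milligram of protein, and plot against total ATP. Record the magnesium concentration with the curve.

Pick the lowest ATP concentration that reliably gives near-maximal dopamine uptake, and keep 80 mM KCl for both the titration and your routine assays.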